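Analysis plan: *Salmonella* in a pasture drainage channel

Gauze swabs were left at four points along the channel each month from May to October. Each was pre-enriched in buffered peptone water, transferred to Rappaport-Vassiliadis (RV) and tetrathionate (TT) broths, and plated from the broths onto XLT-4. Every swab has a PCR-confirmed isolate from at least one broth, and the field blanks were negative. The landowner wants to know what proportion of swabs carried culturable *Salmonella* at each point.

We will score a swab positive if either broth yielded a confirmed isolate, and divide positive swabs by swabs tested at each point.

Before accepting a broth-based prevalence for surface water, we check how the negatives were decided. RV and TT can both fail while the pre-enrichment still holds culturable *Salmonella*, possibly because cells stressed in water tolerate them poorly. A swab with two negative broths therefore needs its pre-enrichment streaked directly onto XLT-4 before it is scored "not detected".

This dataset contains no such swab. Each already has a confirmed isolate, and an additional culture route can only turn negatives into positives. Further plating could not change the estimate, so the usual calculation stands.

We will report 100% detection at each point, together with the number of swabs and the blank results. A swab positive in only one broth counts fully. The report will state that the finding covers these points from May to October, and that it describes presence without measuring concentration.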